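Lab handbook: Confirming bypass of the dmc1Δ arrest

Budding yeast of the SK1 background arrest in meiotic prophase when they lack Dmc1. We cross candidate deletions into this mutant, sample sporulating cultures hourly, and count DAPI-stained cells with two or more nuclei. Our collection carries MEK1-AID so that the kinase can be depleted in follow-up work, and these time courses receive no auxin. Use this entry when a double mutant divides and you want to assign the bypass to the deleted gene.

1. Score the untagged double mutant and the tagged dmc1Δ single mutant first. These show most quickly whether the deletion or the tag permits division. An uninduced degron can lower a protein about tenfold, even without TIR1. Wild-type cells may cope while a mutant is strongly suppressed, so the effect does not cancel across our collection.

2. Record the tag as a mutation and note its links to the genes being tested. Regulators and targets deserve the most suspicion, and Mek1 maintains this very arrest.

3. Blot tagged and untagged cells without auxin at matched meiotic stages. Use an antibody against Mek1 itself, since an anti-tag antibody cannot show the normal level.

4. Complete the set of wild type, both singles and the double, each with and without the tag. Run them together, because published values cannot stand in for your tagged single mutant.

5. Within each background, subtract the divided fraction of dmc1Δ from that of the double mutant. This isolates what the deletion adds. Estimate uncertainty from independent cultures, since cells in one flask share their conditions.

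6. Assign the cause. Credit the deletion if it rescues without the tag. Call the tag a suppressor if it already lets dmc1Δ divide. Report a joint effect if both are needed.

7. Test any dosage explanation, because a tag can also alter function. Restoring normal Mek1 levels should restore arrest, and lowering untagged Mek1 another way should reproduce the bypass.

8. Do not exclude a candidate merely because it fails to rescue untagged cells. Losing a degradation factor stabilizes several substrates, one of which may block division separately. Disable that route and retest.

The tenfold figure rests on one protein and does not predict Mek1's behavior. Many tags are harmless, so interpret the cross normally if abundance and mutant phenotypes match the untagged controls.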